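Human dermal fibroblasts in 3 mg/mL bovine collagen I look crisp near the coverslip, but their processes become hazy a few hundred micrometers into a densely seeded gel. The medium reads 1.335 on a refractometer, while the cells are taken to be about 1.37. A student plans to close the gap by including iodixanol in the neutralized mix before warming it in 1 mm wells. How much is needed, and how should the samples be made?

The telling detail is that iodixanol would be present before any fibrils exist. Two requirements then collide.

Haze arises as light crosses boundaries between different indices. The medium follows n ≈ 1.335 + 0.0016c, with c in percent w/v, so matching the cells requires c ≈ 22.

Solidity arises as collagen molecules assemble into fibrils, which iodixanol can prevent at c = 3. The optical dose is about seven times that, and even retreating to 3% would give an index of only 1.340. The inhibition lifts on removal, but so does the match.

It follows that assembly and matching must happen in sequence, unless covalent crosslinks supply the network. Cast without iodixanol, hold at 37°C for 30–60 minutes until set, then add isotonic 22% medium. Equilibration time scales as thickness squared over diffusivity, roughly an hour here. Water in the gel dilutes the overlay, so renew it two or three times and image in it.

This reasoning assumes that finished fibrils tolerate iodixanol, which remains unverified. Tilt a soaked cell-free gel after a full imaging period to check.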